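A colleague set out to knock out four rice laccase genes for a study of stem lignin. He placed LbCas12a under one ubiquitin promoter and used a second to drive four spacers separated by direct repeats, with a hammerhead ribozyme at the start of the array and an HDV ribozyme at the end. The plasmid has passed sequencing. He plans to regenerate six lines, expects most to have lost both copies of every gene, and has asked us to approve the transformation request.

The usual approach is to express a compact array strongly and let Cas12a process it, but that ability does not ensure complete editing in regenerated rice. Even with its own promoter and terminal ribozymes, this array is likely to make only a minority of lines biallelic at every target. Six lines could easily include none. We recommend the following revision.

First, keep the two strong Pol II promoters and rebuild the guide insert. Make each guide a separate hammerhead-crRNA-HDV unit, and join the four in tandem by Golden Gate assembly. This is the change that matters most, because individual ribozymes combined with a dedicated cassette can bring four-site biallelic editing close to complete. Neither feature is sufficient alone, and moving the long transcript to one U6 promoter is no remedy.

If vector size rules this out, put the nuclease and array on one transcript, end the array with an extra direct repeat, and budget for fewer complete knockouts.

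Second, check the choice. The ranking rests on few guide sets in rice callus grown at 32 °C, its cause is unknown, and other laboratories have had mixed outcomes. He can run his existing plasmid beside the new one, with identical spacers and at least 30 independent lines each. A three-line pilot can make a weak construct look respectable.

Third, classify every site as wild type, monoallelic, biallelic or chimeric, confirming any restriction assay by amplicon sequencing. Judge each construct by f, the fraction of lines biallelic at all four sites. If one site lags, suspect its spacer before its position.

Finally, size the production run at no fewer than ln(0.05)/ln(1-f) lines for a 95% chance of one fully biallelic plant. If f were 0.2, for example, he would need 14 lines, whereas an f of 0.8 would require two.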